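Seeing equal scanner noise with the room lights on and off, a hasty observer would acquit the lighting. But lamps can interfere with deuterium imaging even when dark, probably because their power supplies stay energised. Only cutting the breaker gives a true reference.

Similarly, trimming one residue from the yeast proteasome's Rpt2 docking tail makes the tail seem dispensable, whereas removing all three reveals its contribution. The shortened tail possibly still binds. Both comparisons mislead because their supposed zero retains some activity.

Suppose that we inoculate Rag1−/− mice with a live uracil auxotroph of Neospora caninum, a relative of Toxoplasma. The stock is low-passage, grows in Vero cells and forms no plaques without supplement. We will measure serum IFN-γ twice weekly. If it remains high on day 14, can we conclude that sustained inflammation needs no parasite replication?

That inference also treats a nominal off state as zero, so anything left running would be overlooked. The auxotroph is the wall switch, and slow division could make inflammation falsely appear independent of growth. Killed parasites are an imperfect breaker, since they also stop invading, so growth itself must be measured.

An auxotroph can multiply in mice without reverting. Toxoplasma ΔompdcΔup, rescued by about 1 µM uracil, does so lethally in Rag1−/− mice, probably using host uracil. For Neospora this remains a suspicion, to be tested as follows.

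1. Titrate uracil from zero to 512 µM beside an auxotroph the host tolerates, counting parasites per vacuole.
2. Assume replication if rescue begins at low micromolar levels or far below the reference.
3. In a pilot with humane endpoints, compare burden with the inoculum through day 14.
4. Reculture recovered parasites with and without uracil to distinguish rescue from reversion.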